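A stroke researcher would naturally assume that tiny clots injected into a rat's brain circulation will still be there tomorrow. Yet small fibrin clots can arrive, block vessels and vanish within a day, by a route that remains unknown. Someone who first looks the next morning finds nothing to count. The difficulty is a general one: an observation records only what has lasted until it is made.

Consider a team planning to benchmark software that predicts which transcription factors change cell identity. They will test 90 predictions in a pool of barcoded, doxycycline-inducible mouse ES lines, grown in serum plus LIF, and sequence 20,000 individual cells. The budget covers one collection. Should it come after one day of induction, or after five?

This team also has a single chance to see something that may not last. Strongly responding cells are its clots, and competition with stem cells that keep multiplying is its clearance. By day 5, some correct predictions would have too few cells to reach significance, and the software would be marked wrong for its best answers.

There is one difference. Clots are present from the moment of injection, whereas a change in expression takes time to develop, so the team can't simply sample at once.

One day is the right choice. Potent factors are known to reorganise gene expression in these cells within 12–24 hours, despite LIF. The cells subsequently divide more slowly and die more often, and even three days' delay selectively removes strong hits. A line that loses one doubling daily keeps half its relative abundance on day 1, but only an eighth on day 3. The team should collect at about 24 hours, and mark poorly represented factors as untested until they have been induced separately.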